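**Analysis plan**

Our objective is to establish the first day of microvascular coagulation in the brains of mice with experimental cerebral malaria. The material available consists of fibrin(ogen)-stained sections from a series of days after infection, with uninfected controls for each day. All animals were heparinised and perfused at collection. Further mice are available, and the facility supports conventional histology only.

Taking the first significant day as onset would confuse stable deposition with the beginning of coagulation. Heparin and flushing probably eliminate the loose, transient coagula that come first.

Onset will therefore be estimated from additional unperfused, heparin-free groups at every time point. Following decapitation under deep anaesthesia, brains will be promptly removed, halved, immersed in cold 4% paraformaldehyde for about 24 hours and cryoprotected.

Because retained plasma contains fibrinogen, the outcome will be the count of discrete aggregates confirmed by fibrin-specific or platelet staining. Thresholds will come from unperfused, uninfected brains matched for fixation delay, which controls for post-mortem clotting.

Each preparation will be tested against its own controls, with the animal as the unit. We will report one date for detectable coagula and another for perfusion-resistant deposits. A positive first time point will trigger earlier sampling.

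Immersion fixation is unvalidated for this purpose and will be piloted. An early excess only in unperfused brains will suggest washout, although low power could also leave perfused groups negative.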